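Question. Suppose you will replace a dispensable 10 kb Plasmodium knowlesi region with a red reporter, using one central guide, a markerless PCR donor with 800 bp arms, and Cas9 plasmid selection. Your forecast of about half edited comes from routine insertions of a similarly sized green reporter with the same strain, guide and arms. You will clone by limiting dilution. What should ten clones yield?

Model answer. A success rate is being carried from one job to another. That misleads when the jobs differ in something that sets the rate, because the forecast stays tied to its origin. Expectations from other organisms, for instance, can put editing with distant arms more than tenfold too low in P. knowlesi, probably because this parasite lacks canonical end joining.

Here, however, the forecast already comes from the same parasite, cut and arms, so it needs no adjustment. It also fits the gradual decline with distance in this species, where arms 5 kb away give roughly half edited at 800 bp, against one in seven at 400 bp. Keep the single guide, genotype the ten clones as usual, and expect about five positives.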